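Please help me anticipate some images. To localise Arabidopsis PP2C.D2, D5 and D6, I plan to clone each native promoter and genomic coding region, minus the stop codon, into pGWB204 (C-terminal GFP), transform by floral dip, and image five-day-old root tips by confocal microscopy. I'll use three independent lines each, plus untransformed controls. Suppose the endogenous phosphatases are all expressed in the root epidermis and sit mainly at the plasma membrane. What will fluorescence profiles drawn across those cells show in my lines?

You would expect each epidermal cell to be outlined in GFP, so a line drawn across it should give a sharp peak at each boundary and a low signal between them.

Could the GFP change that? A C-terminal tag is most likely to misdirect a protein whose targeting needs a free C terminus, such as one with a CaaX prenylation motif. PP2C.D proteins are not recognised members of that class, and their membrane association is more plausibly explained by features such as N-terminal acylation, which your design leaves intact. The tag could reduce phosphatase activity, but that would matter for a functional experiment, and a less active enzyme would ordinarily still reach the same place. Misfolding severe enough to relocate these proteins is unlikely, and native promoters limit the risk of overloading their targeting machinery.

Your lines should therefore show the plasma membrane pattern for all three fusions. Expect narrow peaks, roughly 0.3–0.6 µm wide with a good high-aperture objective, with the membranes of adjacent cells usually merging into one peak across their thin shared wall. Cytoplasmic signal should be weak, with little in nuclei or vacuoles, and this contrast will be clearest in the cytoplasm-rich meristem cells. Untransformed roots should give only low background at the same settings. Peak heights will vary with the gene and insertion site, but the peaks should sit at the cell edges across your independent lines.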